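Entry screens are meant to reveal which cell lines admit particles bearing a given viral coat protein. I read that scores are often divided by the signal from a supposedly universal coat, VSV-G. Some lines resist that coat, probably by blocking its particular route, and their other scores become inflated.

My other reading concerned a plant sensor whose fluorescence falls, relative to a stable partner, when a hormone acts. At the centre of the Arabidopsis shoot tip, the ratio dips even in a version that the hormone cannot degrade. Nobody knows why. Both methods trust a ratio to move for one reason only, when it has another.

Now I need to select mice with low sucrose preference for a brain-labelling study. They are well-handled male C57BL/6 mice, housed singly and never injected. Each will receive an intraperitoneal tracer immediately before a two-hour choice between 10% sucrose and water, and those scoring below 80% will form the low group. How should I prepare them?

My score, too, can move for a second reason, since anything that swells its denominator lowers it. Total intake is my VSV-G, and a saline injection is my insensitive sensor, showing what happens without the influence of interest. The analogy cannot tell me the direction, but it is known that an unfamiliar injection raises water drinking in such mice, probably through stress. With sucrose steady at 2 mL, 0.6 mL of water gives 77%. I could be selecting mice for their reaction to a needle.

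Handling won't prevent this, and I would rather remove the effect than estimate a correction. After three or four uninjected sessions, I will inject vehicle before each daily session until tracer day, budgeting two weeks. My working criterion, though unvalidated, will be three successive injected sessions with water and preference inside their uninjected ranges. If water stays high, the tracer waits.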